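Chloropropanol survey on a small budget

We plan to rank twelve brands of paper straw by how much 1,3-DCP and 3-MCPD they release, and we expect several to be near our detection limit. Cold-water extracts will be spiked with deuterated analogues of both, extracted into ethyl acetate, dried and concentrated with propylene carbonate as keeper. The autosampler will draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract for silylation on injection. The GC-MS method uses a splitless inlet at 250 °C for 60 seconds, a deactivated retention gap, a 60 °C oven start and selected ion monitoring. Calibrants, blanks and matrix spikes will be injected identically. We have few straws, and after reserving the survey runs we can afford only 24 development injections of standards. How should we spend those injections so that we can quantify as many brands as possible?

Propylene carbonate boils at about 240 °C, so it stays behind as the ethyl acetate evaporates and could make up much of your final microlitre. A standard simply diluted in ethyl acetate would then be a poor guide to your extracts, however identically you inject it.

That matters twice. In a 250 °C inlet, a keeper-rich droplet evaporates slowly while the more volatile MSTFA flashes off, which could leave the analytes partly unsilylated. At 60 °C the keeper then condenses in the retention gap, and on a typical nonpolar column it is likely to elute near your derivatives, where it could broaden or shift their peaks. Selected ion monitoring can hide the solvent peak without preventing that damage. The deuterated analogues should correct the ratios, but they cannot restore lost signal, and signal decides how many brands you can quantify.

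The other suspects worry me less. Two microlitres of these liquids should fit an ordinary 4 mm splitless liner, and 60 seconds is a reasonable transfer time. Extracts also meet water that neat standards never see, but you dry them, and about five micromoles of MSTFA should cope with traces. If the reagent flashes off too soon, does the inlet need to be this hot at all? MSTFA boils near 130 °C, so a small adjustment would change little, but going below that point could keep it in the droplet long enough to react. Going too cold would slow the reaction and leave analyte in the liner. Experience with cool inlets differs between laboratories, so treat the gain as something to test.

I would make the standards in your real final solvent, which also lets you see whether the keeper spoils the peaks. Run one modest concentration in quadruplicate at 80, 100, 150 and 250 °C, using sixteen injections. Compare absolute areas and their scatter, since the deuterated ratios will cancel the effect, and adopt the temperature that best serves the weaker analyte. Spend the remaining eight there, on six standards near the expected quantification limit and two blanks to check for carryover. Then run calibrants and straws at that setting, leaving brands below the limit unranked.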